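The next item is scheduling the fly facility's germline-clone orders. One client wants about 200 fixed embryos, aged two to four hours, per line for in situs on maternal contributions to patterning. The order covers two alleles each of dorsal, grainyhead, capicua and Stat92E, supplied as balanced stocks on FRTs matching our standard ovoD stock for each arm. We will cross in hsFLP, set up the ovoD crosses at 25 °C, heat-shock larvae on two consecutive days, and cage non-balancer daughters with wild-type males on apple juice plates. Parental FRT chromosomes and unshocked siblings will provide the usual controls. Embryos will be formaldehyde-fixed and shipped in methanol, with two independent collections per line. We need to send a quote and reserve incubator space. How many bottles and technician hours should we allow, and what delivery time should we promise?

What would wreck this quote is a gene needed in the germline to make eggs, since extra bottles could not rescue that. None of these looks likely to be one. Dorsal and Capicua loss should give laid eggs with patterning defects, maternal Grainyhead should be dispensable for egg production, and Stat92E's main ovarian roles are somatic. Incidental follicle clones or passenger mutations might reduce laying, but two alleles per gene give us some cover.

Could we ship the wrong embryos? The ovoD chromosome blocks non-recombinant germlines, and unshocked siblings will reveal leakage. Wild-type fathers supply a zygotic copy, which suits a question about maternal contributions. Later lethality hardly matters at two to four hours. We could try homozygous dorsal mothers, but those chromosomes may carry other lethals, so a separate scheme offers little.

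One earlier step remains untested. Can each allele survive opposite the particular chromosome we use for selection? We would normally assume so, and it is limited experimental evidence, rather than deduction, that indicates grainyhead alleles die over the usual 2R ovoD. The transgene may damage that locus, though this is unmapped. Those crosses risk giving no daughters to cage, however many we set.

On receipt, we'll cross both alleles to that stock without heat shock and look for the expected third of non-balancer adults. Meanwhile we'll obtain ubi-GFP on the same FRT and cost grainyhead by that route. Heterozygous germlines load GFP into every egg, so a technician must pick out the scarce nonfluorescent embryos before fixing them.

We'll allow roughly 130 bottles and 170 hours, including about 60 for picking. Dorsal, capicua and Stat92E can ship by the standard scheme at eleven weeks. Grainyhead gets a provisional sixteen weeks, with its price settled once a trial collection shows the GFP-negative yield.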